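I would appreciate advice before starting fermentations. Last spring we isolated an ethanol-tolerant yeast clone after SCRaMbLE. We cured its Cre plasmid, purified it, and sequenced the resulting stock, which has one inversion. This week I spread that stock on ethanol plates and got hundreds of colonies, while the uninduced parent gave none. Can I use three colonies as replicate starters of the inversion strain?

Go ahead and use three colonies as replicates of your inversion strain.

Growth beside an empty control plate would be weak evidence if you had plated a freshly induced culture. Such a culture mixes rearranged cells with cells that escaped recombination, and the escapers can account for many of the stress survivors. That is when you need to select for a heritable sign of Cre activity and genotype the colonies.

Your cells descend from a purified stock that was sequenced after Cre was removed. They carry the inversion by inheritance, and there is no recombinase to flip it back. You need neither a reporter nor an estimate of how many are rearranged.

Pick three well-separated colonies, and take three parental colonies from a permissive plate. Grow all six through the same nonselective precultures, so that recent ethanol exposure does not skew the comparison. Inoculate at equal density, follow growth and ethanol production, and report the mean and spread for each strain. Describe the three as replicate cultures of one isolate.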